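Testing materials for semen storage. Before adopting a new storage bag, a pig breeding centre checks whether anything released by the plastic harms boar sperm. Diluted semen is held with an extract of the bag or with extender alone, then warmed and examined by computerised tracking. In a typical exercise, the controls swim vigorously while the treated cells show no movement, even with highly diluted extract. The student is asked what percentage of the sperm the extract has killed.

Tracking cannot answer this question. Swimming requires a large supply of ATP, and a substance that disturbs energy metabolism can stop the tail while leaving the cell alive. Complete arrest at a very low concentration demonstrates potent inhibition of motility, but gives no estimate of killing.

Measure viability on the same samples immediately after tracking. Mix an aliquot with eosin–nigrosin, using a procedure validated for boar semen, make a smear, and score at least 200 cells per replicate. Intact membranes exclude eosin, leaving the heads white, while dead cells turn pink. Check that untreated sperm are mostly white and that heat-killed sperm are pink. Calculate viability as 100 × unstained cells / cells examined, and list doubtful cells separately.

Give motility and viability their own columns. Still, unstained sperm are described as immobilised but viable at that time. This does not establish recovery or fertility, and the bag may well be unsuitable anyway. If no stained sample exists, report the loss of movement and record the percentage killed as "not determined".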